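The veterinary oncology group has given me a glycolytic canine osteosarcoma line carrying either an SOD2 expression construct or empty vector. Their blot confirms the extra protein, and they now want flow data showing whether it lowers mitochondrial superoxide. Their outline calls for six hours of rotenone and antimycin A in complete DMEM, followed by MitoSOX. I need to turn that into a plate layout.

I can't measure suppression unless the vector cells give a strong signal, and complete DMEM may prevent that. Its glucose probably sustains enough ATP and antioxidant NADPH to keep MitoSOX near baseline, even with more drug. SOD2 would then look useless. I should combine the inhibitors with glucose withdrawal, since neither alone may do much.

Support comes from human kidney cancer cells and isn't consistent across labs, so my pilot will cross inhibitors or solvent with glucose or none in these dog cells.

After two warm PBS rinses, the withdrawal wells get glucose-free DMEM with dialyzed serum and the usual glutamine and cystine. Rotenone will be 0.5 µM, with antimycin at 1, 10 and 100 µM. At four and six hours, I'll load 5 µM MitoSOX for 30 minutes without glucose, wash, and acquire immediately.

I'll take the mildest condition that clearly raises the live-cell median into the SOD2 comparison. Both lines need a viability stain, because SOD2 can remove the signal without preventing death from starvation.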